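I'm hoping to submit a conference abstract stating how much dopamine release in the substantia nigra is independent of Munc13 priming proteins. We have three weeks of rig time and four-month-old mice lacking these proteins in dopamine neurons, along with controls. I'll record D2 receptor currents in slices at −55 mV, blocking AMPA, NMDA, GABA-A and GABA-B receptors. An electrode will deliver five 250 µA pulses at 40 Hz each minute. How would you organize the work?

The evoked current in these knockout slices is about half suppressible by the α2 adrenergic agonist UK14,304, whereas the control current is only about one-sixth suppressible. The effect reverses, and the leading guess is that it reflects norepinephrine axons recruited by the electrode. A raw percentage could therefore credit dopamine neurons with too much.

Build this sequence into several recordings from each genotype.

1. Average three stable baseline peaks.
2. Wash in 1 µM UK14,304 for eight minutes, then average three steady peaks.
3. Replace it with 1 µM idazoxan, an α2 antagonist, for eight minutes and average another three.

Should the current hold steady, use your original percentage. Should it fall and stay down, suspect rundown and record with vehicle alone.

Given a reversible fall, first try 100 × mutant mean / control mean, both measured in UK14,304. Use per-mouse averages and bootstrap the mice. This isn't a proven improvement as a release estimate, so put it next to the ordinary percentage, and give baseline and drug-resistant amplitudes in the abstract.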